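Most neuroscientists would assume that an axon with normal calcium responses belongs to a neuron that fires normally. In fly memory neurons expressing the sodium channel NaChBac for several days, that fails. Spiking nearly vanishes while axonal calcium holds up, probably because slower depolarisations open calcium channels too. So an effect can outlive its usual cause, provided something else produces it.

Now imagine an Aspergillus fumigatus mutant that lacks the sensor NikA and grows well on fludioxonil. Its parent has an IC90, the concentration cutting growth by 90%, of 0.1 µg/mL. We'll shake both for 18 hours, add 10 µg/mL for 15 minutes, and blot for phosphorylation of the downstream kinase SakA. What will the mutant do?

Notice that we have again lost the usual cause and are watching only the effect, which any other input could keep going. For spikes, read NikA, and for calcium, read phosphorylation. That should make you doubt the easy prediction of no response. And under these conditions the mutant does respond, tempting you to conclude that the drug hardly uses the sensor.

We couldn't have deduced that from flies, and the fungal mechanism is unknown. What you need to know is that resistance doesn't guarantee silence. Signaling requires NikA at one and ten times the IC90, but we chose a hundred times, where it is partly bypassed. So scale your doses to growth inhibition. Give both strains vehicle, 0.1, 1 and 10 µg/mL, measure each against its own baseline, and decide about dependence at the lowest doses that clearly activate the parent.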